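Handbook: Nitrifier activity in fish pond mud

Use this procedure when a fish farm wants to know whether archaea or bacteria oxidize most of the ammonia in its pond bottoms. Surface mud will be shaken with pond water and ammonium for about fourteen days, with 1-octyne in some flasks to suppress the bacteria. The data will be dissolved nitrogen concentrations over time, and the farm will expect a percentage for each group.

1. Prepare amended flasks from each pond with 4 µM octyne, 6 µM acetylene or no inhibitor, and include a set without added ammonium. Acetylene tests for heterotrophic nitrification, and the unamended set gives background activity.
2. Freeze mud at setup and harvest for bacterial and archaeal amoA qPCR. This step is essential because bacteria grow through the same octyne dose in shallow stream sediment slurries, even with replenishment, inflating the apparent archaeal share. Whether pond mud behaves that way is not established.
3. Calculate rates from nitrate plus nitrite, since ammonium disappearance can understate oxidation.
4. Label the rate in the octyne flasks "octyne-resistant nitrification" for now, because chemistry cannot identify who made the product.
5. Compare bacterial amoA growth with and without octyne to decide what the farm receives. If neither set shows growth, extend the incubation. If only the uninhibited set does, send percentages from the usual subtraction, noting that comammox is unresolved. If bacteria multiply and nitrate forms under octyne, keep the label and send the rate without an archaeal percentage.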